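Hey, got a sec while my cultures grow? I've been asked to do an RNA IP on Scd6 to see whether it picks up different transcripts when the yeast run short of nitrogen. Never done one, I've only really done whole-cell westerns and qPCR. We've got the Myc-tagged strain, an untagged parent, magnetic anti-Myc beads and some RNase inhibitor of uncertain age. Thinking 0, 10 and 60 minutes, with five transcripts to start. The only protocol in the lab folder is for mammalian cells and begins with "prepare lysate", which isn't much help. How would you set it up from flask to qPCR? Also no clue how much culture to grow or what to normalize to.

I'd do a native IP, piloting it with tagged and untagged cells at time zero before running three independent time courses. Buy fresh RNase inhibitor, since it's cheap compared with a lost experiment.

Grow 100 mL per strain per time point to an OD600 of about 0.6 in defined medium. Filter, rinse and transfer into warm medium without ammonium sulfate or amino acids, bearing in mind that any auxotrophic supplements supply some nitrogen. Harvest by filtration and freeze immediately in liquid nitrogen. Avoid glucose-free washes, which rapidly trigger P-bodies.

Lyse in 600 µL of 50 mM Tris pH 7.5, 150 mM NaCl, 2 mM MgCl2 and 0.1% NP-40, with protease inhibitors and 100 U/mL RNase inhibitor. Beat with glass beads for five 30-second bursts, icing between them. Clear at about 3,000 g for five minutes, and blot the pellet in the pilot, because starved Scd6 may sediment with granules.

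Match the protein concentrations, then save 5% for input RNA and a little for a western. Rotate the rest with 25 to 30 µL of washed beads for two hours at 4°C. Wash four times with 1 mL of cold buffer, changing tubes for the last wash. Keep a tenth of the beads for a western and put the remainder into TRIzol. Extract the inputs alongside, precipitate with glycogen, treat with DNase and reverse transcribe equal volumes with random hexamers, including no-RT controls. The IP RNA will probably be too dilute to NanoDrop.

Normalize each transcript to its own input at each time point, since starvation changes abundance. With 5% input, percent recovery is roughly 5 × 2^(input Ct minus IP Ct). Compare that with the untagged strain at the same time, and check that Scd6 recovery is similar throughout. Don't assume ACT1 is unbound.

If Scd6 comes down but RNA barely exceeds background, try crosslinking with 1% formaldehyde for ten minutes, quenching with glycine and reversing the crosslinks before extraction.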